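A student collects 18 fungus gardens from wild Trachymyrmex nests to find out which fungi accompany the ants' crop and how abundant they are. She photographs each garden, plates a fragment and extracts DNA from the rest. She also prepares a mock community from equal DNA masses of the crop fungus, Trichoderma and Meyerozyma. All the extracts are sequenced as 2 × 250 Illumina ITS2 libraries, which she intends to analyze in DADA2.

**1. Why might the usual workflow misrepresent these gardens?**

Forward-read quality can collapse in particular fungi, near base 125 in Trichoderma and base 200 in Meyerozyma. With truncQ=2, the damaged ends mostly stay attached, so the pairs exceed the expected-error limit or cannot merge. A garden overrun by Trichoderma could appear free of it. A more generous maxEE would mostly postpone the loss until merging, while one fixed cutting length would sacrifice longer amplicons.

**2. How should she process the reads?**

She should strip primers and read-through, then view both quality profiles for every library. Sudden drops or spreading quartiles in only some libraries are clues, although scarce taxa may give no warning.

The decisive step comes before filtering. She runs every library through paired-end Trimmomatic with SLIDINGWINDOW:5:20, ending each read where five consecutive bases first average below Q20. Pairs retaining both mates enter filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. She learns error rates from these reads, denoises, merges and assigns taxonomy.

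**3. How can she tell whether to trust the outcome?**

She should express each stage's count as a fraction of the library's raw count and investigate unusual losses. Next, she repeats everything without window trimming and calculates log2(trimmed relative abundance / untrimmed relative abundance) for each genus in each garden. Genera found only after trimming are listed separately. Counts matter too, because restoring one genus reduces every other share.

Her plates and photographs provide independent checks. The mock should contain all three members, though only roughly in thirds, since genome size and ITS copy number vary.

Finally, mate lengths must total at least the amplicon length plus 12 bases. If long amplicons go missing, she can trim less strictly, concatenate pairs or analyze only forward reads. These checks matter because the collapse remains unexplained and the window settings have not been shown to be the best.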